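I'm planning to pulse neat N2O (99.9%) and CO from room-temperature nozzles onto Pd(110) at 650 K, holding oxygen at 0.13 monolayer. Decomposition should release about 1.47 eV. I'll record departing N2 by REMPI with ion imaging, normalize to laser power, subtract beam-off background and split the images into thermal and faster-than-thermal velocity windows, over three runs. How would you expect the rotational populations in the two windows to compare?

My first expectation is that the fast window will be rotationally much hotter. Fast N2 leaves directly as the N–O bond breaks, before it can share its energy with the surface, and any bending in the transition state turns some of that repulsion into torque. Slow N2 has largely accommodated, so it should look roughly Boltzmann at or somewhat below 650 K. With a rotational constant of about 2 cm⁻¹, that puts its peak near J = 10, apart from the even–odd nuclear spin alternation.

What could undo that? I wonder about N2 already in the N2O, because it arrives with the pulse and would survive beam-off subtraction. It is at most 0.1% of the beam, though that could be noticeable if the reaction probability is low. To spoil the comparison, however, it would have to leave the surface both fast and highly rotating. It arrives rotationally cold at about the N2O beam speed, roughly 600 to 700 m/s, carrying only about 0.06 eV, and kT at the surface is another 0.056 eV. Reaching J = 30 takes about 0.23 eV and J = 40 about 0.4 eV, while travelling at, say, 1,500 m/s takes a further 0.33 eV. Only a tiny tail of an already small impurity could pick up that much, whereas the reaction has 1.47 eV available. Scattered N2 would mostly add a little slow signal at low to moderate J, which cannot create a hot, fast population or reverse the ordering.

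So the first reading holds. Expect a roughly surface-temperature distribution in the thermal window and a markedly hotter, probably non-Boltzmann one extending to much higher J in the fast window.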